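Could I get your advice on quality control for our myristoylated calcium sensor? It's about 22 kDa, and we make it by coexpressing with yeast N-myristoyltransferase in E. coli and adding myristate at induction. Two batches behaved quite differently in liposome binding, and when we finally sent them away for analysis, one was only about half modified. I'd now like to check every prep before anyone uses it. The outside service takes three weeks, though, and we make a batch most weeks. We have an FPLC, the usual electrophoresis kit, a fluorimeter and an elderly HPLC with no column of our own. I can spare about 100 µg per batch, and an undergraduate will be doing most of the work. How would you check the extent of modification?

I'd buy a column for the HPLC and run each batch by reversed phase. Myristoylation makes the protein more hydrophobic, so it elutes later, and the two peak areas give you the percentage modified the same day. A column costs a few hundred, and an old instrument is fine if it delivers a reproducible gradient.

- Choose a 300 Å C4 column, about 4.6 × 150 mm, with a guard.
- Use water and acetonitrile, each with 0.1% TFA, at 1 mL/min. Scout from 20 to 70% acetonitrile over 40 minutes, then flatten to about 0.5% per minute around the peaks.
- Spin the sample and inject 20 to 30 µg, leaving enough for a repeat. Detect at 214 or 280 nm, where both forms respond almost equally.
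- Divide the modified peak area by the sum of both. Finish with a 90% acetonitrile wash and a blank to check for carryover.

Make one batch without the transferase as your unmodified standard. Run it alone and mixed with a good batch to prove separation, and use any remaining half-modified material as a check. Send the two collected peaks for intact mass once, expecting a 210 Da difference. Then freeze aliquots of the mixture for the undergraduate to run before each batch, and agree a pass mark, such as 90% modified.

If the HPLC proves unreliable, try analytical hydrophobic interaction chromatography on the FPLC, though it needs more development and probably your whole sample. Gels with calcium or EGTA sometimes separate the forms, but trust them only if your standards resolve. Fluorescence is too indirect for a dependable percentage.

For batches that fail, try adding myristate 30 to 60 minutes before induction and slowing expression with a lower temperature, so the transferase keeps up. Maintain selection for both plasmids too.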